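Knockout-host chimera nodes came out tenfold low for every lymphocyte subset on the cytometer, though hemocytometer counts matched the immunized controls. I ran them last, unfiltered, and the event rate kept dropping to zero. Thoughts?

This is almost certainly a partial clog. The hemocytometer says the cells were there, and a stalling event rate with equal losses across subsets fits clumps forming while unfiltered samples waited.

Plot scatter against time in the existing files, looking for gaps and bursts. Stable stretches may give usable frequencies, which you can multiply by your hemocytometer totals, but discard the cytometer's absolute counts.

If any sample remains, clean the probe, confirm a steady rate with beads, and rerun it through a 35 to 40 micron mesh alongside a control. If beads also stall after cleaning, check for low sheath or air in the lines, both plausible late in a session.

Next time, keep cells cold in buffer with 2 mM EDTA, filter just before acquisition, add counting beads, and alternate the groups so that run order can't mimic a phenotype.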